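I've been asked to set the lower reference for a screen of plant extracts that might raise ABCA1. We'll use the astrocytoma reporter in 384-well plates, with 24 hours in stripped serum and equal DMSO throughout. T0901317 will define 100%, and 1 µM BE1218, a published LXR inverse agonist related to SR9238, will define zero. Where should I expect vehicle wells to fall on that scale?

Solvent effects would be most people's first thought, but every well gets the same DMSO.

What I notice is that the bottom of my scale is being chosen by reputation. A ligand's description comes from particular assays, and neither it nor a relative's behaviour fixes its direction at another promoter. Small structural changes probably alter which coregulators the receptor gathers.

If my supposed floor actually induces, vehicle will score below zero. Modestly active extracts will also look inactive or inhibitory, and we'll discard them.

That is what I should expect, because BE1218 partly activates this reporter, while its relatives GSK2033 and SR9238 take it below baseline. The evidence is narrow and earlier reports differ, so I'll confirm it before screening. I'll titrate all three in our cells, up to 1 µM, beside vehicle and T0901317. I'll set vehicle at zero and the T0901317 maximum at 100, preserving negative scores. Recruitment of SRC1 to LXRβ can back up any activation I see. The low control will be whichever compound gives a reproducibly negative score with viability intact, most likely GSK2033 or SR9238.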